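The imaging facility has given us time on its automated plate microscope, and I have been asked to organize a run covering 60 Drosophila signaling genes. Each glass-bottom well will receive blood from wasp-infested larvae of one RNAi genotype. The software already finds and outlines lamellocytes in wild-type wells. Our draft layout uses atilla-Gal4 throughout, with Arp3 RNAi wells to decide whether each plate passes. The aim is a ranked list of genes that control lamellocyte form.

I need to change two things before scaling up. With atilla-Gal4, hairpins appear only during differentiation, so leftover protein could fill my ranking with false negatives. Tep4-Gal4 is already on in prohemocytes and, less famously, is stronger than atilla-Gal4 in lamellocytes themselves. The Arp3 wells would also fail perfectly good plates, since lamellocytes hold their shape without Arp2/3 or WAVE. I want Cdc42 and frl RNAi there, because both give stellate cells.

This is my working order.

1. I will cross Tep4-Gal4 (Bloomington 76750), combined with UAS-Lifeact-GFP, to at least two lines per gene at 25°C. Every plate gets both positive controls and luciferase RNAi.
2. After infestation I will pick third instars and discard prepupae, whose bigger, elongated lamellocytes could pass for hits.
3. I will coat wells with concanavalin A at 0.5 mg/ml, let the cells spread for an hour, fix them, and add phalloidin and anti-Atilla.
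4. For Atilla-positive cells, I will export area and circularity, defined as 4π × area / perimeter². A plate passes if its positive controls are clearly less circular than luciferase.
5. I will score dorsal ruffles separately, because an outline misses defects like those from capping protein loss.
6. I will check that Atilla and GFP levels hold steady. Where antibodies exist, I will also look for target loss in lamellocytes, using the spared plasmatocytes in that well as my reference.
7. Any gene that lowers lamellocyte yield gets retested with a later driver, in case progenitors need it.

The ranking of drivers rests on reporter brightness, which is only a proxy for knockdown. I can check the brightness here by crossing both to one nuclear reporter and comparing background-normalized signal in lamellocytes. Negatives without a protein stain will stay marked as unconfirmed.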